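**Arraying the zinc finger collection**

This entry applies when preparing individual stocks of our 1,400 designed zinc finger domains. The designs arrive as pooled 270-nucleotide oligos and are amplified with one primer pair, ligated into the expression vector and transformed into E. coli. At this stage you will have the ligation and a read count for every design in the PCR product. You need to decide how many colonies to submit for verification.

A quick calculation from the PCR counts may promise almost the whole collection when the plates can deliver only about half. Cloning can distort even a uniform pool. How often this happens is poorly established, so check every transformation.

1. Obtain far more independent transformants than you intend to pick, and keep outgrowth brief, because sibling cells add no diversity.
2. Scrape representative plates bearing many more colonies than the planned pick, and sequence the plasmids with minimal amplification. Keep the remaining plates for picking. This step matters most because it measures the population you will sample.
3. Sequence a few dozen clones separately, since some picks will be wasted. Record the fraction that are pure and readable as u, and the fraction of those without errors as q.
4. Choose N picks by averaging 1 − (1 − u·p·q)^N over all designs, using scraped frequencies for p. Count absent designs as zeros, because omitting them inflates coverage.
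5. Work in batches and track new perfect designs. Switch to resynthesis once that costs less per design, because depleted members seldom turn up with further picking.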